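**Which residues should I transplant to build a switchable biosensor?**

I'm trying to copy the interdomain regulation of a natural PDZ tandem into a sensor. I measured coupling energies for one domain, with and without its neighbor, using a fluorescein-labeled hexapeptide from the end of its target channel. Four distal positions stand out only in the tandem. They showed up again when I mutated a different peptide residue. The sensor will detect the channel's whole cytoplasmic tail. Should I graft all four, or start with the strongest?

**Best answer**

Hold off on grafting until you know whether those positions still stand out with a longer piece of the channel. Your numbers describe protein, hexapeptide and fluorescein together. With a natively extended ligand, prominent distal couplings can drop away and a tandem can look much more like the single domain. You could end up copying something your real analyte never engages.

Your second substitution shares the first one's length and label, so it doesn't settle this. Neither would finding that a longer peptide binds equally well. You need the cycles themselves.

1. Get a peptide of around fifteen native residues, plus its counterpart carrying your existing substitution. Measure both constructs at both lengths, covering your four positions and a few with almost no coupling. This is the step that matters most.

2. Look at the traces before pooling anything. Two phases with the hexapeptide may become one with the extension. Take Kd = koff/kon from phases of the same conformation, and say which.

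3. Work out RT ln[(Kp × Kl)/(Kw × Kpl)]. Kw is the unmutated pair's Kd, Kp has the protein mutation, Kl has the ligand mutation, and Kpl has both. Mention that negative means a greater than additive loss of binding, since some people reverse the sign.

4. Calculate tandem minus single domain for every position and peptide. Propagate the errors and rerun several full cycles. With about 0.1 kcal/mol of noise per coupling, don't design around differences below 0.2–0.3 kcal/mol.

5. Shortlist positions whose difference holds at both lengths. Describe any that fade as particular to the labeled hexapeptide complex.

Fading wouldn't prove an artifact, or tell you whether added residues or a more distant dye caused it. Move the fluorescein, or compete with unlabeled peptides of each length, to find out. The evidence for how general this behavior is remains thin, so all four may survive.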